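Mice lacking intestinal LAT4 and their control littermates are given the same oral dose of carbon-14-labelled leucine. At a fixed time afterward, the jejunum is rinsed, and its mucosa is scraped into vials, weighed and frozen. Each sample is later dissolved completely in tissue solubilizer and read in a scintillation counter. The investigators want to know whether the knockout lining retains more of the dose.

Each count originates in a radioactive decay, so the signal depends on how much carbon-14 enters the vial. Scraping causes trouble when a measurement requires intact LAT4, as a Western blot does, probably because digestive proteases reach the contents of broken cells. Washed villi are the better material then. These samples, however, are dissolved and counted whole. Proteolysis cannot change their radioactivity, and a lengthy villus isolation could let free leucine escape. Scraping is the appropriate choice.

The observed count rate equals background plus activity multiplied by counting efficiency. Rearranging gives activity in dpm = (sample cpm − blank cpm)/efficiency, with efficiency taken from a quench curve. Retention, as a percentage of the dose per gram, is then 100 × sample dpm/(administered dpm × mucosal mass in grams).

Keep the rinse brief and identical between animals, calculate one value per mouse and compare genotypes with a confidence interval. The result describes all retained label, including free leucine, its metabolites and leucine incorporated into protein.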